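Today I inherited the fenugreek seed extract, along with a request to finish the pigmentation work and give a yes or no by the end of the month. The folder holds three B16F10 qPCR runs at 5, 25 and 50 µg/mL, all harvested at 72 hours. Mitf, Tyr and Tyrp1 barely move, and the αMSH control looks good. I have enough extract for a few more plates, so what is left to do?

I can't say no yet. Without keratinocytes, these cells had no incoming signal for fenugreek to amplify, and the control only proves that added hormone works.

I'll titrate αMSH to the highest level that leaves my readouts at baseline, probably near 0.2 nM. Then I'll repeat each extract dose with and without it for 72 hours. My deciding comparison is the combination against that trace of hormone alone, using 2^(−ΔΔCt). Induction only in combination would mean a potentiator. Precedent is thin, so I'll let the plates decide.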